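A measurement that includes more than its name admits will run high. Telomeres, the repeats at chromosome ends, are often sized by cutting them off and running the fragments on a gel. In mice, each fragment brings along roughly ten kilobases or more of neighbouring DNA, so a short telomere can look twice its length. The smaller the real quantity, the more the extra dominates.

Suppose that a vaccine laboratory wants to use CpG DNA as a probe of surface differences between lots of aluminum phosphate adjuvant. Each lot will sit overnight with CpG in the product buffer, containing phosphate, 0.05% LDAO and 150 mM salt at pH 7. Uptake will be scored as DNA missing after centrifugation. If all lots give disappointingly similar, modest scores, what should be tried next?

Like the fragment, the score may be mostly something else. True binding corresponds to the short telomere, and should be small because adjuvant and DNA are both negatively charged. The extra could come from LDAO, a detergent that at this level can pull CpG out of solution, apparently by precipitation, even when neutral saline looks clear. Different lots might then be declared alike on the strength of their shared buffer.

Telomere researchers can subtract their excess. That is unsafe here, since binding and precipitation may compete for the same DNA. An adjuvant-free control containing LDAO can also lose CpG, skewing estimates either way.

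Because laboratories disagree about the effect, the next experiment should test it. Process CpG without adjuvant in no detergent, 0.004% and 0.05%, then compare supernatant absorbance at 260 nm against matched blanks. Repeat the lot comparison only in a buffer that recovers as much CpG as the detergent-free tube.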